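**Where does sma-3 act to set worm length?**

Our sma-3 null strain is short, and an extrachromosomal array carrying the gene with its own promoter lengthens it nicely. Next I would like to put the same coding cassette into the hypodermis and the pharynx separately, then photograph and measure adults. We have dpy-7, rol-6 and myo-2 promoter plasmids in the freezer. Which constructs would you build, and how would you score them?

**Accepted answer:** Get an elt-3 promoter for the hypodermis. Both of your collagen promoters risk a false negative, because they can work in that tissue and still give no Smad rescue alone. Their cycling with the molts might leave SMA-3 scarce when it is needed, but that idea is untested.

1. Inject each construct separately, keeping the native promoter as your benchmark.
2. Inject a pharyngeal mix, myo-2 plus marg-1 if available, with and without each hypodermal construct. Even one that did nothing alone may add considerable length, so exclude no tissue before this step.
3. Start several lines from fluorescent larvae, since picking adults invites size bias.
4. Measure synchronized worms at 20°C, 96 hours after egg laying and again around 120 hours, when all are laying. Rescued worms mature earlier, which inflates the first reading.
5. Calculate each line's percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1).

The ranking is provisional, as elt-3 rescue is partial and dpy-7 works in some hands. Check it by running your dpy-7 plasmid alongside.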